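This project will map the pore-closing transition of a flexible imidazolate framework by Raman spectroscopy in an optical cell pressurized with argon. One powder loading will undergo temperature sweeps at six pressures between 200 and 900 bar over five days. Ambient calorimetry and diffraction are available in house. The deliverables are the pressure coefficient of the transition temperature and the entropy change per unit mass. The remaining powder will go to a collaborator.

The analysis will treat argon-exposed powder as a separate material until measurements show otherwise. A gas that reaches the pores can cause lasting changes within hours, far below reported amorphization or recrystallization limits. The transition can move tens of kelvin, and much of the sample can become inactive, partly through conversion to a dense polymorph. Surviving crystals could still give a convincing Raman transition, so seeing one does not justify using the starting powder's properties.

1. We will establish a baseline on fresh powder, comprising particle size, calorimetry and diffraction across the transition, including the fraction that fails to switch.

2. Separate portions will spend 3, 6, 12, 24 and 48 hours at 900 bar, or longer if their subsequent ambient measurements have not stabilized. Existing evidence covers only one framework in nitrogen, so this series will determine whether argon matters here.

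3. Before any data are merged, the recovered loading will undergo wide-range ambient calorimetry and quantitative diffraction above and below its transition. An identically exposed portion will supply extra material if needed.

4. We will compute f = 1 − w(dense) − w(untransformed) from fractions of the whole mass. Tables will give the measured ΔS(total) and ΔS(active) = ΔS(total)/f, marked as a minimum wherever inactive material remains unquantified.

5. The regression for dT/dp will include only pressurized sweeps taken after stabilization. The post-exposure ambient value will accompany them without entering the fit, since decompression may change the gas content.

6. We will check the coefficient against Δv/ΔS(active), with Δv the specific volume change. Where pressure calorimetry is accessible, we will also cross-check heats from temperature and pressure sweeps. Heat loss with little change in slope will suggest accumulating inactive mass.

7. Any claim about the empty framework will require a fresh loading in a non-penetrating medium.

The collaborator will receive the exposure history and instructions to remeasure before use, because evacuation is unlikely to undo dense-phase conversion.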